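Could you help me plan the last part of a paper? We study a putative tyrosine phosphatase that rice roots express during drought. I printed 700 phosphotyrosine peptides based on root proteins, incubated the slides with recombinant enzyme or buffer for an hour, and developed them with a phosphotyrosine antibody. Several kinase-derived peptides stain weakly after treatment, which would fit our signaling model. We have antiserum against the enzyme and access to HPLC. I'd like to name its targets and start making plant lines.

Hold off on the plants until you have seen dephosphorylated product. Your slides show that less antibody bound, which would also happen if the enzyme clung to those peptides or a contaminant modified them. Either could reproducibly single out similar kinase sequences. I would work in this order.

1. **Find out whether fading needs catalysis.** Purify a catalytic mutant the same way and apply it at the same concentration, alongside wild type and buffer. For peptides that stain well, loss is 1 − (treated signal/buffer signal). The mutant's list could be the longer one. Keep overlapping hits under investigation, because a cysteine substitution can leave the enzyme gripping its true substrates.

2. **Occupy the active site.** Include 100 µM orthovanadate in one incubation and 600 µM soluble phosphopeptide in another. Staining should survive, but this alone won't exclude masking, since both treatments can stop binding too.

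3. **Use your antiserum on treated slides.** A signal over the kinase spots means that enzyme stayed behind.

4. **Remove bound protein before detection.** Soak freshly treated slides and their buffer partners in 6 M urea and then 3 M urea, for 20 minutes apiece. Wash with water and stain for phosphotyrosine. Restored staining points to masking, and continued loss favors a chemical change.

5. **Give most of your effort to HPLC.** Obtain the strongest hits as free peptides, plus a randomly picked non-hit and a known substrate. Quench enzyme reactions with 1% trifluoroacetic acid at several times and measure both forms. You want product accumulating from the hits and the known substrate, with none from the non-hit.

6. **Measure efficiency.** Using concentrations below and above KM, fit initial rates to v = kcat[E][S]/(KM + [S]). Compare kcat/KM with related phosphatases. Your array could only rank what you printed, so if every peptide is slow, test non-protein compounds used by structurally similar enzymes.

In the draft, describe the kinase peptides as candidates with reduced staining and any shared motif as tentative. Choose your plant lines from those that yield product.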